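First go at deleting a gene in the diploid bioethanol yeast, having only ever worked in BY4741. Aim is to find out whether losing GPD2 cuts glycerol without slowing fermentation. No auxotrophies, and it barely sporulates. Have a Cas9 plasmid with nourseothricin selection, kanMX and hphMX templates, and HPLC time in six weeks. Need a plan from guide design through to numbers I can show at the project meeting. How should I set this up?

I'd delete both copies in one transformation with Cas9 and a markerless donor, which avoids sporulation altogether.

In week one, sequence GPD2 and its flanks, since your alleles may differ from S288C and each other. Clone two guides separately, each matching both alleles but not GPD1. Make a donor by fusing about 500 bp from each side of the ORF. Check that 100 µg/mL nourseothricin kills the parent, testing 50 to 200.

In week two, transform by lithium acetate/PEG with 0.5 to 1 µg plasmid and 1 to 2 µg donor, heat shocking at 42°C for 30 to 40 minutes. Recover in YPD for three to four hours before selection. Include empty-vector and no-donor controls: far fewer colonies without donor than with empty vector indicates cutting. Edit a neutral site in parallel as another control. Expect lower efficiency than BY4741, and electroporate if necessary.

In week three, restreak and screen 16 colonies with primers outside the arms and a pair inside the ORF, which catches any surviving copy. Sequence the junction, lose the plasmid in plain YPD, and freeze six independent clones that grow on glycerol, to exclude petites. If Cas9 fails, replace the alleles sequentially with kanMX and hphMX, selecting finally on both G418 (200 µg/mL) and hygromycin (300 µg/mL).

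Send the clones, parent and control edit for genome sequencing now. Unlike BY4741, your strain is probably heterozygous, and editing can make long stretches homozygous, potentially altering fermentation even in several PCR-correct clones. Choose three with unchanged read depth and parental SNPs still near 50:50, especially along GPD2's chromosome, XV. If none qualifies or sequencing is late, call the results provisional until you've compared each clone with its own GPD2 add-back.

Use week four for a pilot and week five for triplicate fermentations of the parent, control edit and three clones. Inoculate at OD600 0.5 into 50 mL of production-like medium, or YP with 100 g/L glucose, and shake at 30°C. Fit airlocks, because Gpd2 matters most anaerobically. Defined medium needs ergosterol and Tween 80, and may expose a slowdown that rich medium hides. Weigh flasks every few hours to follow CO2 loss, and freeze filtered supernatants from the start, end and several points between, sampling parallel flasks.

In week six, measure glucose, glycerol, ethanol and acetate. Show glycerol and ethanol yields per gram of glucose consumed, peak CO2 rate and time to finish, with individual clones and confidence intervals. Lower glycerol is likely, but it may cost some speed.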